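A preparation that nobody has stabilised can go on reacting until the moment you measure it. Vaccine researchers meet this with HIV envelope proteins, which survive well in warm buffer. Mixed with a carbomer-lecithin adjuvant, an additive that boosts immunity, they can lose all detectable antibody binding within days at body temperature. Nobody knows the mechanism.

Cell culturists meet it when they supplement medium with keto isoleucine. The vitamin riboflavin can dwindle before a single cell is added, apparently because the supplement speeds its decay. Anyone who trusts the recipe then credits the cells with consuming the missing vitamin.

The chemistry may be unrelated, but both mistakes come from assuming that a vessel still holds what went into it.

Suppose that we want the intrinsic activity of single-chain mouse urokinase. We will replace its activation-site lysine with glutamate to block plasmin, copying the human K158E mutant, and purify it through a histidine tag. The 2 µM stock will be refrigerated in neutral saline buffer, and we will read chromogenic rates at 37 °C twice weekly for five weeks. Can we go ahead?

Our stock is the bottle of medium, and its label says "single-chain" however long it sits. Plasmin resistance, like the vaccine's stability in buffer, answers only one threat. If any precursor becomes two-chain enzyme, rates will climb, and we will credit the precursor with its product's work.

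Human K158E can still be cut after residue 158, apparently by urokinase itself, and gains enough activity at 4 °C to mimic an active precursor. For the mouse protein this is only a suspicion, but it gives us an enzyme to inhibit, which neither earlier case did. Store the batch in 10 mM benzamidine, pass an aliquot through size exclusion just before each session, and assay immediately. To settle the matter, compare fresh protein with portions held for five weeks with and without inhibitor. If the suspicion is right and the protection works, only the uninhibited portion should gain activity.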